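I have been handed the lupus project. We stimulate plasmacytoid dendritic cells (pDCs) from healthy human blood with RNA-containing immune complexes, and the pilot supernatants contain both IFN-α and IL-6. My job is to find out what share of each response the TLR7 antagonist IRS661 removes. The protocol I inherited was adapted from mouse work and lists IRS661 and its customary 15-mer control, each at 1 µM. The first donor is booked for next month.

My estimate needs a neutral reference, and this one is doubtful. In mouse pDCs, 1 µM of that 15-mer can trigger both cytokines unaided and boost polyU-driven IL-6, although agonist-driven IFN-α hardly moves. Similar behavior here would flatter IRS661. The evidence is from a single laboratory and does not establish stimulation of human cells, so I must check mine.

I will screen two scrambles of IRS661, keeping its 20 bases and full phosphorothioate backbone, breaking up the 5′ inhibitory motif, and avoiding CpGs and guanine runs. Every oligo goes in at 1 µM.

Each donor's cells will get vehicle, either scramble or IRS661, with and without immune complexes. Should I use transfection reagent, it will need its own agonist-free wells. I will read both cytokines everywhere. A scramble passes only if it leaves resting cells at baseline and stimulated cells at the vehicle level. Stimulation means replacing it, and suppression means titrating down.

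Then I will compute 1 − (IRS661 / vehicle) from baseline-subtracted values and confirm that dividing by the scramble instead agrees.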